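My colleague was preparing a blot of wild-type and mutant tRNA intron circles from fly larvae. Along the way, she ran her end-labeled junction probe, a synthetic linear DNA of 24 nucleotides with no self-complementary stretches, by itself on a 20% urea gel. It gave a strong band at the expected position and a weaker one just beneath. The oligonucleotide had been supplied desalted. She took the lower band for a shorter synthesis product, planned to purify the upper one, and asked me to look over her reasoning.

Her reading is sound, and she should go ahead.

Paired bands deserve caution when they come from the intron circles themselves. A closed RNA may hold structure despite the urea, and two bands can share one splice junction, perhaps differing in fold or modification. Assigning them different lengths would require sequence evidence.

The only material in this lane is a short, linear DNA with no evident way to fold. It was never spliced or circularized, and a 20% denaturing gel separates such molecules by length, down to a single nucleotide. Chemical synthesis routinely leaves some chains a residue short, and desalting does not remove them. A weak band immediately below the main one is just what those chains would produce.

She should run the preparation far enough to separate the bands, cut out the upper one, elute it by crushing and soaking the slice, and desalt the recovered probe. Running a small aliquot again will show whether the shorter material is gone. She can then hybridize her blot as planned.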